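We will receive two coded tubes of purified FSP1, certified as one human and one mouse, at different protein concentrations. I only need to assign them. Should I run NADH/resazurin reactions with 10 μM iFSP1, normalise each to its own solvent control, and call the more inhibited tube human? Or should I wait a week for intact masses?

The unequal concentrations needn't worry you, because each tube is its own reference. Your plan does take an inhibitor known as human-specific in cells into a purified system, where selectivity can be limited. Indeed, iFSP1 inhibits mouse FSP1 in this assay, with an IC50 near 13 μM against 0.33 μM for human. That misleads anyone who requires mouse protein to stay fully active.

You have one tube of each and need only their order. Expect a little over half of the mouse activity to remain, and about 3% of the human. The mouse enzyme's loss cannot reverse that ranking. Run the assay as proposed, and label the more strongly inhibited tube as human.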